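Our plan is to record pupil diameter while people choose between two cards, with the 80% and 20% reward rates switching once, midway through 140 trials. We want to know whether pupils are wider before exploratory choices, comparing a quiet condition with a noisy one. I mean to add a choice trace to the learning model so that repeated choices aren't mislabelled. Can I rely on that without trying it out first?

No, because that remedy is untested. Following how the choices arise shows what to try.

Rewards r move the chosen card's value: Q ← Q + α(r − Q). Repetition can build a separate tendency for each card, starting from zero: H ← H + η(c − H), where c is 1 when chosen and 0 otherwise. Taking differences as old favourite minus new gives P(old) = logistic(βΔQ + κΔH).

Before the switch, both differences are positive. Afterwards ΔQ turns negative, but with small η, ΔH can stay positive for dozens of trials. Raising κ then produces more lower-value choices with no added exploration. Lowering β can produce more too, as can lowering α, which delays relearning. Your pupil average could therefore mix several kinds of choice.

So first compare the conditions' lower-value choices on the pre-switch plateau and late afterwards. Then try the trace model with η estimated. Simulate agents differing only in κ, β or α on your schedule, and run the full analysis on them. Unless it identifies which changed, relate pupil size to the "lower-value choice rate" and present habit, randomness, slow relearning and exploration as alternatives.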